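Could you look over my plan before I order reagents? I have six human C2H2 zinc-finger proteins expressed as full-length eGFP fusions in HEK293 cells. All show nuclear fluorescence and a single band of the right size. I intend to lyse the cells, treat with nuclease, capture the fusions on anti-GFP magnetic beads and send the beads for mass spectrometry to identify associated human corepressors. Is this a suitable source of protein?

Most people would start with HEK293 lysate, and you should too. Source becomes a concern when zinc-finger arrays are used to discover DNA motifs by SELEX. There, wheat germ extract succeeds considerably more often, and even bright, intact protein from human cells frequently selects nothing.

Your readout is associated human proteins, which your cells supply and wheat germ lacks. Go ahead with gentle lysis, nuclease treatment and capture. Run at least three biological replicates alongside eGFP-only controls, and identify partners by their enrichment over those controls.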